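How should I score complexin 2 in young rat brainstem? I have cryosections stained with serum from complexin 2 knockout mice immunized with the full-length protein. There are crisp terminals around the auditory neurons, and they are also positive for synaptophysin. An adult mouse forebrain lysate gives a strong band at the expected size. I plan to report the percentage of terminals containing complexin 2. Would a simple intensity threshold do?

A percentage calculated now could count terminals containing only complexin 1 as positive for complexin 2. Both paralogs are presynaptic, so synaptophysin cannot separate them. The immunized mice retained complexin 1, but that is no guarantee that their serum ignores it.

Above all, adult mouse forebrain does not tell you what young rat auditory terminals express. Dissect your region at your chosen age and blot for each complexin, alongside forebrain and a dilution series of purified proteins. Where complexin 2 is rare, even weak recognition of a plentiful relative can supply nearly all the fluorescence.

Check the identity of your serum's bands using tissue from each knockout. Then process matched control, complexin 2-deficient and complexin 1-deficient sections together, using verified knockdown if you lack mutant rats. Score only staining that depends on complexin 2. If the serum also binds complexin 1, adsorb it against that protein and retest. If your target is undetectable, choose a region that has it.

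Until then, your count describes serum-labeled terminals, whatever threshold you choose.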